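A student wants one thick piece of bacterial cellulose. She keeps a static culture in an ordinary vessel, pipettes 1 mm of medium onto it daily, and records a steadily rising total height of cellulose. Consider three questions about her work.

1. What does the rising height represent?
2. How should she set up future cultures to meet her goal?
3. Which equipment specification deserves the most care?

Answer 1. Height accumulates as cellulose forms at the air-liquid surface. Even her small feeds can push a floating pellicle underwater, so the total may represent many unjoined layers.

Answer 2. She should mount stainless mesh rigidly at the original fill line, let the first pellicle anchor within it, and then feed as before.

Answer 3. The aperture should be near 1 mm, allowing both ingrowth and easy peeling. Roughly 0.2 mm prevents anchoring, while 2 mm increases harvest losses. Evidence for this choice is qualitative, so she should check nearby sizes for grip and residue.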